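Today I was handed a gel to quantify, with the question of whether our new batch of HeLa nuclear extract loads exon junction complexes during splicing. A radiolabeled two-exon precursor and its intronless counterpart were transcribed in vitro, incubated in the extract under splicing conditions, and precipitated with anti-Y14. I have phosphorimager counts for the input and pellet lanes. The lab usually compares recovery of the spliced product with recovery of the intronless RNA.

Splicing deposits the complex, so an identical RNA that never underwent splicing shows what that step adds. I would worry if cellular intronless mRNAs were standing in for zero binding, since eIF4A3 and Casc3 can bind them. Reports on that vary, and I would check such a reference by control precipitation and depletion.

These substrates, though, went through a test-tube splicing reaction, where the intronless counterpart is the proper control. I will calculate pellet over input for each mature-length band, correct for the fractions loaded, and divide spliced by intronless recovery. A ratio reproducibly well above one supports splicing-dependent loading.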